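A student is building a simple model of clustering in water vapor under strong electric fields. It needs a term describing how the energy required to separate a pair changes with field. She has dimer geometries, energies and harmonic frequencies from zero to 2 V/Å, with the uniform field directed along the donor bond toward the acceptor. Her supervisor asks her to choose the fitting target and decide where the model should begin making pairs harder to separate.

**1. Most people would first scale the attraction by the contact's length or force constant. Why could that spoil the model?**

The length can plateau while binding grows, and the force constant describes the well's curvature instead of its depth. The fit could miss real strengthening.

**2. What should she fit instead?**

She should fit D(F) = 2E_water(F) − E_dimer(F), following one conformer and using CCSD(T) energies extrapolated to the basis set limit. Crucially, she must optimize the monomer at each field with its dipole aligned. Otherwise, its own stabilization by the field is counted as binding, and her model exaggerates clustering. D already includes deformation and reorientation costs.

**3. Can the first red shift mark where stronger binding begins?**

No. Around 0.5 V/Å, the donor stretch can drop in frequency while binding marginally weakens. She should plot ν(F) − ν(0) against D, check the monomer's shift, and treat agreement at higher fields as qualitative support. The onset is only coarsely known, so she should locate it from D at more closely spaced fields.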